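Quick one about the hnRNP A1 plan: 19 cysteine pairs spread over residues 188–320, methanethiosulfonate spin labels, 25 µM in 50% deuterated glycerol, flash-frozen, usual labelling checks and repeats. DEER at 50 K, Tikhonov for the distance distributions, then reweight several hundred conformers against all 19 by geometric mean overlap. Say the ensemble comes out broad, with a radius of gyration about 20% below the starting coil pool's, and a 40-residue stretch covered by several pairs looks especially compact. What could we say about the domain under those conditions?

A 133-residue coil has a radius of gyration of roughly 3.4 nm, so a 20% reduction gives about 2.7 nm, still well above the roughly 1.4 nm of a folded globule. A 40-residue coil segment spans around 4–5 nm, comfortably within DEER's range. Label linkers add several ångströms of uncertainty and the longest distances are less well determined, but a consistent shortening of a nanometre or so across several pairs is unlikely to arise that way.

Self-association could add intermolecular distances, since this domain can phase separate. At 25 µM, however, dispersed molecules are about 40 nm apart. Distorting many distributions would require a substantial clustered fraction, which should show as unusually steep background decay or anomalous modulation depth.

Freezing takes milliseconds to seconds, whereas the chain rearranges in well under a microsecond in water. It can therefore adjust during cooling, and glycerol may also favour compaction. This could matter when extrapolating to warm aqueous buffer, but it does not undermine a claim confined to the measured conditions.

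The supported reading is that the labelled domain, in frozen water–glycerol, is conformationally heterogeneous and about 20% more compact than the chosen coil model, with particular compaction in the 40-residue stretch. Coverage by several pairs makes that local feature credible. This is consistent with transient intrachain contacts in a disordered domain, although it does not establish a stable fold, specific contacts or a unique set of conformers.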